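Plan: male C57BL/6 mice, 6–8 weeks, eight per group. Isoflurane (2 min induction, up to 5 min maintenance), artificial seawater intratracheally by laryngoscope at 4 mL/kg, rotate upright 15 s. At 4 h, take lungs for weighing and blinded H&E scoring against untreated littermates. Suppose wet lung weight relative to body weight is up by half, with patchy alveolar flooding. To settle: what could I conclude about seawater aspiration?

If this result misled you, the cause would lie in something the untreated littermates never received: anaesthesia, laryngoscopy or a volume of liquid. Isoflurane could conceivably affect the lungs, but it would have to add roughly 60–70 mg to a lung of about 130 mg. Seven minutes at most in healthy mice is very unlikely to do that. Any brief atelectasis should reverse after waking, and collapse does not fill alveoli with fluid. Uncomplicated laryngoscopy is an equally poor explanation.

The liquid deserves more thought. A 22 g mouse receives about 90 µL, so roughly three quarters of the dose remaining in place would match the whole weight gain. Mouse lungs absorb isotonic fluid quickly, and I would expect much of a saline bolus to be gone by four hours. Seawater, at about three times plasma osmolality, first draws in more water and leaves a larger salt load to clear. The excess is therefore probably a mixture of instillate and water from the circulation, with or without barrier leakage. These are all consequences of aspiration, so the attribution holds, although the weight gain is not a measure of tissue damage.

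You could conclude that seawater aspiration at this dose produces acute, patchy alveolar flooding and substantially heavier lungs at four hours, with anaesthesia an implausible cause. Patchiness is what an unevenly distributed bolus should give. Claiming that the effect is specific to seawater would take an equal-volume saline group, and claiming increased permeability would take a measure such as lavage protein, but the basic conclusion needs neither.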